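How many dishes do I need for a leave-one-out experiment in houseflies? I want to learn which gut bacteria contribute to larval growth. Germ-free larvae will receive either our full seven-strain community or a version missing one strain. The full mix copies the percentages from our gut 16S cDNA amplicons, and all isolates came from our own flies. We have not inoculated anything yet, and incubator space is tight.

Estimate replication from dish-to-dish variation in a pilot, but fix the full mix first, because every comparison depends on it.

Your percentages reflect rRNA, whose amount per cell differs among taxa and growth states. Used as cell proportions, they may oversupply one strain enough to harm larvae. Omitting that strain would then improve growth, and you would label an ordinary resident detrimental.

Survey 16S from bead-beaten DNA of replicate gut pools. Give each strain its mean relative abundance divided by the sum for the seven, adding members if this pushes the leader far beyond its surveyed range. Equalize viable densities in nutrient-free buffer and mix by those shares, taking the total dose from plate counts of the natural feeding substrate.

In the pilot, compare survival and weight with natural-community and germ-free larvae. If survival falls below germ-free, the mix is harmful, so try less of the leading strain. Support for DNA recipes is narrow and findings vary among labs, so confirm yours works before starting the omissions.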